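When a deletion brings a qPCR amplicon closer to a replication origin's G-quadruplex (G4) motifs, the shortened origin looks stronger than it does at the original spacing. This happens in short nascent strand (SNS) qPCR, which measures newly initiated DNA, with an engineered β-globin origin in chicken DT40 cells. The same shortened origin gives about twice as much signal roughly 150 bp downstream of its last required G4 motif as it does a little under 200 bp further out. The usual design, one primer pair in flanking sequence shared by every construct, therefore changes the measuring position along with the origin. A deletion can seem to boost initiation when most of the gain comes from where you measured.

1. Work out how far the amplicon lies downstream of the last required G4 in each construct, meaning 3′ along the G-rich strand. Use the edited sequence and the same landmarks throughout. Deleting DNA between that motif and the amplicon shortens the distance by the deleted length, even though the primers and their product are identical.

2. Compare constructs at a matched distance, even if that requires different primers. For a shortened origin, move the amplicon further into the flank by about the length of intervening DNA you removed. This eliminates most of the apparent excess. For the β-globin origin, 325 bp in the parent and 337 bp in the shortened version is a match that works, although it is not an established optimum.

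3. Calibrate each primer pair on genomic DNA from the corresponding cell line, since a difference in efficiency could mimic an effect of position.

4. In another system, you can gauge the effect by running the shared and distance-matched amplicons, both calibrated, on one SNS preparation from your shortened origin. A gap beyond replicate scatter means that amplicon choice affects your comparison.

The effect is known for a shortened β-globin origin inserted at one locus. It isn't established for lengthened constructs or for other origins, loci or species, so do not use twofold as a correction factor. Matching also assumes that initiation stays in the same place relative to the motifs. Switching a G4 to the other strand can move initiation, and an active rearranged origin can give a low, flat signal, so one amplicon may misrank such constructs even at a matched distance. A shared pair is fine when edits leave both the spacing and the initiation site essentially unchanged. When a deletion appreciably changes the spacing, match the distance by default rather than keeping the same primers.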